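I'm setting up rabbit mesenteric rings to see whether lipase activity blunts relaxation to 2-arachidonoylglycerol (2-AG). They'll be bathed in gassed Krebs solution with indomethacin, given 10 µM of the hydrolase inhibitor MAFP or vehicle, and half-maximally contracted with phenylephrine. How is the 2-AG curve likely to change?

You're measuring by difference, and a difference includes everything the added reagent does, intended or otherwise. Catalase, used to remove peroxide from honey, also blunts the antibacterial compound methylglyoxal, making peroxide seem more important than it is.

Your treated rings may similarly relax more without protected 2-AG being responsible. In rat mesenteric arteries, MAFP above 30 nM reportedly lowers tone on its own. That effect is unexplained and barely documented, so in rabbits I can only suspect it.

Let the inhibitor's own relaxation decide your highest dose. Start at 30 nM for 40 minutes, which suffices to potentiate 2-AG in rats. Keep some contracted rings with MAFP but no 2-AG throughout a curve's running time. They should hold tension as well as vehicle rings do. If they don't, use less.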